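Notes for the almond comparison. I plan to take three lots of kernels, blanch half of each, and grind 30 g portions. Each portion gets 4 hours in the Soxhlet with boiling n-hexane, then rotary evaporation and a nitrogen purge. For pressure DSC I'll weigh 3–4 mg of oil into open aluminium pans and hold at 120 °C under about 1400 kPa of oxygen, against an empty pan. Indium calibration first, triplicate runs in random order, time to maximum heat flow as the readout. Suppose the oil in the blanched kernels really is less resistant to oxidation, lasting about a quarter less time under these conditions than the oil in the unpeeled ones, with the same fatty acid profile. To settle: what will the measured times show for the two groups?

The main thing to consider is whether extraction preserves the difference that exists in the kernels. Four hours in the Soxhlet could use up some antioxidant and form a few peroxides, shortening the measured times. However, hexane boils at about 69 °C, and its vapour displaces much of the air above the flask. On the rough rule that oxidation doubles in rate every 10 °C, four hours there equals only about seven minutes at 120 °C, and less once you allow for the much lower oxygen pressure. Almond oil, rich in oleic acid and tocopherol, should last far longer than that in your cell. Both groups also get the same treatment, so erasing a 25% gap would take substantial damage falling mainly on the unpeeled samples, which is unlikely.

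I also wondered whether hexane would leave behind whatever makes the oils differ. It extracts polar skin phenolics poorly, which would matter if you were measuring how the skin protects a whole kernel. Your supposed difference is in the oil itself, though, and its likely causes, such as tocopherol content or existing hydroperoxides, travel with the oil into hexane. Just dry the blanched kernels gently to a similar moisture content so that both groups extract alike.

The readout suits the comparison. A few milligrams in an open pan under that pressure have ample oxygen, and with matching fatty acid profiles the exotherms should have similar shapes, so peak time will track resistance to oxidation.

You should therefore see the blanched oils reach maximum heat flow about a quarter sooner, at roughly 0.75 times the value for the unpeeled half of the same lot. For illustration, 120 minutes for unpeeled would correspond to about 90 minutes for blanched. Absolute times may vary between lots, but the plan should recover the difference as it stands.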